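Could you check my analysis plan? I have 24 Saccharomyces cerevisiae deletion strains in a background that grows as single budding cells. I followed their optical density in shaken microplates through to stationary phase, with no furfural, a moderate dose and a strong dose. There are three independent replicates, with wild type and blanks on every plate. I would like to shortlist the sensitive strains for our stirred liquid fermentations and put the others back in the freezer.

Go ahead and shortlist from those curves. Extra agar testing matters for filamentous fungi, where a short liquid run can look normal even though furfural impairs sustained hyphal extension. Your cells bud, and you followed their whole growth in liquid, where you will use them.

After subtracting blanks and starting readings, calculate the extra lag caused by each dose. Separately, calculate inhibition as 1 − treated/untreated absorbance at a fixed time. Advance strains that are reproducibly worse on either measure than wild-type variation allows, and freeze the rest.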